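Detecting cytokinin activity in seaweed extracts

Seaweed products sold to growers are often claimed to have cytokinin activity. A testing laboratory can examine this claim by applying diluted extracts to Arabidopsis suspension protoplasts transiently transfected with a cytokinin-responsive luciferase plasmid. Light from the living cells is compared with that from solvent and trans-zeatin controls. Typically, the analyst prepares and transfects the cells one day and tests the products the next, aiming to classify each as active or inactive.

Transfection and testing belong on the same day. The reporter is expressed even in unstimulated cells, and by the next morning its background can make an active product look inert. Stored luciferase is the likely explanation, because the cells' native cytokinin targets are still inducible.

Hold the washed protoplasts near 25°C for six hours. Dispense at least four wells per extract and control, bring D-luciferin to 200 µM, and measure at 5-minute intervals for an hour. Then apply the extracts, solvent or 1 µM trans-zeatin, and follow the light without delay for up to 10 hours.

After verifying that the wells began alike, calculate the area under each post-treatment curve (AUC). Express activity both as AUC(extract)/AUC(solvent) and as AUC(extract) − AUC(solvent). Baseline normalization will not restore contrast lost to a long rest.

A bright plate on which trans-zeatin barely exceeds solvent cannot support an inactive verdict, and the first remedy is a shorter wait. The interval has been established in only one culture, so each laboratory should check 4, 6 and 8 hours against overnight using its controls.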